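A step used to prepare or detect a molecule can turn it into something else. Suppose you tag a polysulfide-treated protein to reveal extra sulfur on a gel. A sample made entirely of linked pairs can appear as tagged single subunits, probably because tagging breaks the delicate bridge between them.

Or suppose you return copper and zinc to the enzyme SOD1. Metal content and activity recover, yet its cysteines may have been oxidized, which possibly explains why it no longer aggregates. In both cases the readout looks healthy, while the procedure has changed the molecule. Now consider an analytical plan.

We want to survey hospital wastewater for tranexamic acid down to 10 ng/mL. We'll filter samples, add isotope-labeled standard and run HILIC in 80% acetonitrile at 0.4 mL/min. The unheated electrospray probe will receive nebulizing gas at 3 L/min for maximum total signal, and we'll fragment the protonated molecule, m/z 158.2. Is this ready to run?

Notice that we're judging a step by its overall output, without asking what it makes. A total can't reveal one form turning into another. The spray corresponds to our tagging reaction, and total signal reassures us just as enzyme activity did. We could tune away the very ion we monitor, and miss contaminated samples.

For this drug, that is what happens. More nebulizing gas and faster flow shift the signal almost wholly into an acetonitrile adduct, 41 units heavier. Incomplete desolvation is probably involved, but hard drying won't make the protonated ion dominant. Fortunately, we needn't preserve the original form as the protein chemists must. We only need to count it, and in plasma the adduct reaches about sixfold lower.

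So first scan through the column, recording both ions. Try 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and a 280 °C desolvation line. If the adduct still leads, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2, taking ratios to the standard's adduct. Fix the settings, and require accuracy within ±20% and CV at most 20% in wastewater spiked at 10 ng/mL.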